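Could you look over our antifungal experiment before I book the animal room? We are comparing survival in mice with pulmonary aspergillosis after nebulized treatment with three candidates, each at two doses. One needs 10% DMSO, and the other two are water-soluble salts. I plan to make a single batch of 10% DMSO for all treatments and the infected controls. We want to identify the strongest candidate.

Your ranking could penalize the salts for a solvent they never needed. Inhaled DMSO may wipe out a drug's high-dose advantage even when controls look normal. That concern rests on slim evidence from silver antibacterials, so test it for antifungals.

Give both salts in water, and run infected water and DMSO controls together. Add each salt in DMSO purely as a bridge, at both doses or at least the higher. Subtract matching control survival, then compare each salt's benefit between vehicles, dose by dose, with confidence intervals. If benefits differ, rank only within vehicles.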